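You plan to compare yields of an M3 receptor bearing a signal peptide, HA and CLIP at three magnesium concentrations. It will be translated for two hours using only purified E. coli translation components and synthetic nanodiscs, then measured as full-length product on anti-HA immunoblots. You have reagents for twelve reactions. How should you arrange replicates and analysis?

Model answer: Replication cannot rescue a total if the sole detector overlooks one form of the target. The dye DiI, for example, fills some thin membrane tubules poorly, however many cells are traced. Likewise, anti-HA can miss this receptor's mature, N-glycosylated form in mammalian cells, where totals call for anti-SNAP/CLIP.

That failure requires maturation, however. Purified translation components include neither glycosylation enzymes nor a secretory pathway, so the product stays unprocessed and anti-HA is suitable.

Run four independent sets, each containing all three concentrations, and keep each set on one gel. Load equal volumes, quantify the full-length band within the linear range, and compare concentrations within sets.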